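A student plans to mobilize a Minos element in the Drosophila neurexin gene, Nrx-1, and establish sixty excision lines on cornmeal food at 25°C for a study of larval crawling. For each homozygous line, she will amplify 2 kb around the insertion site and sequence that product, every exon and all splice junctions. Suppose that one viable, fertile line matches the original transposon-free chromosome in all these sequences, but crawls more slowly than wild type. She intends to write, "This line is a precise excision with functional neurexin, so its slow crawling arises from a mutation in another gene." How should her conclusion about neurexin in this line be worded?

The excision line and the original chromosome are separated by an insertion, exposure to transposase, a repair event and several generations of crosses. The sequencing examines only part of what that history could have changed, and the wild type used for crawling may have a different history altogether.

At the insertion site, the evidence is strong. Minos commonly leaves a short footprint, and sequencing would reveal either that or a small deletion. A deletion removing a primer site would give no product in a homozygote. Repair from the homologous chromosome could restore the sequence perfectly, so an exact match is credible. The remaining reads exclude new coding and splice-junction mutations.

Most intronic and flanking regulatory DNA, however, remains unread. The element could have reinserted there, or landed and left again with a small lesion. Selection for marker loss would remove most intact reinsertions but would not detect such scars, and a rearrangement with an intronic breakpoint could leave every exon amplifiable. These events are uncommon, but singling out a slow line from sixty enriches for uncommon events. Viability and fertility offer little reassurance, because flies lacking neurexin can survive and breed, while impaired larval locomotion is an expected consequence of its loss.

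There is also a fault that the comparison cannot expose. If the original chromosome already carried a weak Nrx-1 allele, the two would match perfectly and both could crawl more slowly than wild type. A variant elsewhere remains a plausible explanation, perhaps the likeliest, but nothing measured locates the cause or shows normal neurexin expression.

The evidence securely supports a claim about sequence only, so the wording should be: "This line is a precise excision at the insertion site, and its Nrx-1 exons and splice junctions match the original chromosome. Neurexin expression and function were not tested, and the cause of slow crawling, including a possible noncoding defect in Nrx-1, remains undetermined."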